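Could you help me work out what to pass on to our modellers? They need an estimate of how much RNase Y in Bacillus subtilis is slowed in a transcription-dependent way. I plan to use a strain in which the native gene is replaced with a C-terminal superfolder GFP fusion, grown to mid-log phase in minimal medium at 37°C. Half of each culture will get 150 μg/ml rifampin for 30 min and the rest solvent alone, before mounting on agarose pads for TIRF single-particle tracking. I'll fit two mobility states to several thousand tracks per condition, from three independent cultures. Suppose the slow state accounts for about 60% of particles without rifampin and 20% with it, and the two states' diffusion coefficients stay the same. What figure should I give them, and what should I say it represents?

I start from the subtraction: 60% minus 20% is 40 percentage points, or two thirds of the original slow population. Because the diffusion coefficients are unchanged, I can reasonably treat this as a shift between the same two states.

Could the tag make this the behaviour of a damaged enzyme? The fusion is the only copy, and losing RNase Y function causes markedly slow growth and abnormal cell shape, so a serious defect would be obvious beside the parent. Superfolder GFP folds well, and the C-terminus is away from the membrane anchor. A subtle effect is possible, but I see no reason for it to generate a threefold drug response.

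Then I go through what else touches the cells. The solvent, agarose and glass are shared by both halves. Rifampin is coloured and absorbs blue light, but absorption across a micrometre is negligible at this concentration. A drug-free pad could allow transcription to resume, although recovery should be slow compared with prompt imaging, and including rifampin in that pad removes the concern.

Rifampin's biological reach matters more for the wording. Thirty minutes depletes most mRNA, but also runs down translation and changes the nucleoid and ribosome pools. These are consequences of stopping transcription, so they fall within what the modellers asked for, although they prevent me from equating the shift with direct RNA binding. A general change in membrane viscosity seems an unlikely explanation, since it should also move the diffusion coefficients.

I would give them about 40% of tracked RNase Y particles, with the uncertainty taken from the three cultures, and call it the net fraction whose slow mobility depends on ongoing transcription, directly or indirectly. Another 20% is slow despite rifampin, and 40% is fast in untreated cells. I would label these as particle fractions, since a particle may contain several molecules.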